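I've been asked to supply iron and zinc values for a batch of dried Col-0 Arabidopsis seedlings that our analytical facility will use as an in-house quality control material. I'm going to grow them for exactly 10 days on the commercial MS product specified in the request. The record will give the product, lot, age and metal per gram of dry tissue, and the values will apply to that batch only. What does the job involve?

Grow the seedlings on exactly the specified product and harvest on day 10. Those conditions define the material, so following them is my main task.

Citrate in a premix becomes an issue when someone reads a seedling metal result as holding beyond the medium used. It lowers iron at this age, and it can draw out a zinc difference between a mutant and its control. Here the facility just wants to know what this batch contains. Whatever the medium does to the seedlings is properly part of that answer, so growing them on other media would add nothing.

I'll collect enough tissue for the facility's needs, wash it four times with distilled water and dry it at 75°C for three days. After mixing the dried material thoroughly, I'll weigh out three portions, digest them and measure both metals by ICP-MS. Then I'll enter the means and their spread in micrograms per gram of dry weight, beside the product name, lot and seedling age, and hand the batch over.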